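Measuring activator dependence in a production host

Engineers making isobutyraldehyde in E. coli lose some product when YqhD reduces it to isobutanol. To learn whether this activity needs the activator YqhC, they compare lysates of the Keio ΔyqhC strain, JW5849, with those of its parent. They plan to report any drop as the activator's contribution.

Such rates come from strains in which a cassette replaced everything between two primer homology arms, regardless of the strain's name. In JW5849, that stretch includes the beginning of yqhD, so low activity cannot demonstrate a need for YqhC.

Before interpreting a library mutant, find both arms in the parental sequence and read the current annotation between them on each strand. When the target or its promoter is hit, as here, construct a smaller deletion inside the regulator, keeping the intergenic DNA. Sequence its junctions and measure again.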